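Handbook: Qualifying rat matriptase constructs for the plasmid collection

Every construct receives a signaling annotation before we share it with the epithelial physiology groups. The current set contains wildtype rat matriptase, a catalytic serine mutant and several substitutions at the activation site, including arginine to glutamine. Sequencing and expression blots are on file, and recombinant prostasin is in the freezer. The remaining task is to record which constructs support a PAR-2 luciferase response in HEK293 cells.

1. Plate 250,000 cells per coated well in 24-well plates, allowing 24 hours for growth.
2. Supply prostasin as 100 ng of full-length wildtype plasmid, retaining its membrane anchor. This choice matters most. The soluble freezer stock works with wildtype matriptase but can make a competent, uncleavable construct appear dead, even at equal expression.
3. Cotransfect matriptase, PAR-2 and HAI-1 at 100 ng each, serum response element firefly reporter at 50 ng and Renilla at 20 ng. Never vary HAI-1, because it restrains background and preferentially inhibits cleaved matriptase.
4. Repeat each construct with inactive prostasin and empty vector, and include wells lacking matriptase. These show whether both proteases are needed.
5. Refresh the medium at 18 and 48 hours, then remove serum overnight to lower background.
6. Express firefly/Renilla relative to the corresponding no-matriptase wells, which corrects for prostasin alone.
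7. Annotate negatives only after the glutamine mutant signals near wildtype and the catalytic mutant stays quiet. Otherwise, troubleshoot. This expectation rests on one zymogen-locked mutant, so it needs confirming with our rat clones.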